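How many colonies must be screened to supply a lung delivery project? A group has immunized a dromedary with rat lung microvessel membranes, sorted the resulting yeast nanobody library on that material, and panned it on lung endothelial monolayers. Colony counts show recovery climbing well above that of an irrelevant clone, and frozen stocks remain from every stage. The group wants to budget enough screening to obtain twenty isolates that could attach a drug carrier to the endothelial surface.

These counts arise whenever a yeast cell holds on to anything in the well. Tissue membranes can contain matrix, so the pool has a fraction m of matrix binders alongside a fraction c of surface binders. A monolayer offers both targets. If it retains these classes with probabilities b and a, respectively, then approximately

recovery = ac + bm + background.

The irrelevant clone estimates only background. Recovery can thus rise while m exceeds c, and it cannot set the screening budget.

Each round multiplies the odds c/m by a/b, which need not exceed one. First removing a fraction d of matrix binders changes that multiplier to a/[b(1 − d)]. Collagen probably gives a small d because it lacks most matrix antigens. The gain also compounds, so return to the sorted stock and subtract on the endothelial cells' own matrix in every round.

1. Grow cells to 90% confluence, then give them a tolerated dose of 500 kDa dextran sulfate for 4–6 days. Treat briefly with 0.5% Triton X-100 and 20 mM ammonium hydroxide, rinse thoroughly, and verify the remaining matrix.
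2. Working at 4°C in PBS with 1% BSA, block this plate and an ordinary monolayer for 30 minutes.
3. Rock induced yeast on the matrix for two hours at 0.85 × 10⁶ per cm², covering diversity tenfold.
4. Pass unbound yeast and two washes directly to the monolayer. Rock for two hours and wash three times.
5. Scrape and count both outputs, regrowing only the cell output in SD-CAA.
6. Compute Q = (cell output/cell input)/(matrix output/matrix input). Repeat until Q is well above one and cell recovery clearly beats the control.

Now test a pilot set on both substrates, then as soluble proteins on live cells and lung sections. If a fraction p passes, budget about 20/p colonies, and more if the isolates must be unique. Measure p directly, because Q is not a purity and the gain from subtraction is poorly documented.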